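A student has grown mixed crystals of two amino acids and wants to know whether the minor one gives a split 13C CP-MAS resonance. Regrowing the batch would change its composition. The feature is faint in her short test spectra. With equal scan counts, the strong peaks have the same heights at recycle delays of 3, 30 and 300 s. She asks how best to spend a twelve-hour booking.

Cross-polarization draws carbon signal from proton magnetization, which rebuilds during a delay t to the fraction 1 − exp(−t/T1). A session of length L holds about L/t scans. Signal adds linearly while noise adds as a square root, giving

S/N ∝ [1 − exp(−t/T1)] × √(L/t).

Writing u = t/T1 and setting the derivative to zero gives exp(u) = 1 + 2u, so the best delay is about 1.3 × T1. Substituting back shows that the best S/N is proportional to √(L/T1).

Thus a solid with T1 near 1000 s suffers a thirtyfold penalty relative to one near 1 s. That penalty is what can justify solvent-free milling with paramagnetic copper(II) chloride.

Her peaks, however, have stopped growing by 3 s. Nearly complete recovery takes at least three time constants, so T1 is about a second or less, and there is no such penalty to remove.

She should use the untreated crystals, measure T1 by saturation recovery, and recycle at 1.3 × T1 or the probe's minimum safe delay, whichever is longer. Even a 2 s cycle provides 21,600 scans.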